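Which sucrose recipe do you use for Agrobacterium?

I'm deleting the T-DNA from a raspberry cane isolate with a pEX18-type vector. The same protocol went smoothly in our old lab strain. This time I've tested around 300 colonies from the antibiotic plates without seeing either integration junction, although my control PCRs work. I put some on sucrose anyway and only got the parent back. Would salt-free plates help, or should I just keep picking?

Neither is likely to help, because you have no integrants to counterselect. Suicide vectors can give no crossovers in certain strains. Plate untransformed cells to check for natural resistance, then try a replicating donor, which should buy recombination more time.

Use pVS1 without T-DNA borders, with sacB, eforRed and its own resistance marker on the backbone. Between 1 kb arms from beyond your outermost borders, insert spectinomycin resistance plus sfGFP inside direct FRT repeats. You need both colors because free plasmid also makes cells resistant.

Electroporate and select at 28°C for three days, trying 100 µg/mL spectinomycin. **Grow about eight colonies individually overnight in broth without antibiotics** so they can shed the plasmid. Spread on M9 with spectinomycin and 10% sucrose, then restreak and **keep the green ones that never turn red**. Confirm with primers outside both arms.

An unstable Flp plasmid removes the cassette, leaving one scar. Cure it, sequence the genome, and check gall loss against the parent and reporter delivery separately.

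This hasn't been widely tested, so let a pilot plating guide your numbers.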